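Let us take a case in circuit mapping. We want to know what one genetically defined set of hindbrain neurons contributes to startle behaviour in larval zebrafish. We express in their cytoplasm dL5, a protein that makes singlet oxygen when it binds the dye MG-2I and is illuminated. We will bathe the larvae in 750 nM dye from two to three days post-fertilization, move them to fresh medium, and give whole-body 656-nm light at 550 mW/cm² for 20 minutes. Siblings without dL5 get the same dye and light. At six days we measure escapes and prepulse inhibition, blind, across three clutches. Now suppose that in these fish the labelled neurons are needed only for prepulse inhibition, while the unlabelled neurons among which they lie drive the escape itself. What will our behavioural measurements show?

Let's follow a labelled neuron through the experiment. For a day, dye enters and binds its dL5, doing little in the dark. When we move the larva to fresh medium, free dye starts washing out, but the tightly bound dye stays through an ordinary transfer. Then we deliver 660 J/cm² of red light, and for twenty minutes singlet oxygen attacks the cell's proteins and membranes. That is a heavy dose, and we expect the neuron to die over the following hours to a day.

Now we sit in the escape neuron next door. Could the damage reach us? Singlet oxygen survives for a few microseconds at most and travels roughly a tenth or two of a micrometre. It is being made throughout a cell several micrometres wide, so nearly all of it is spent there. A little may touch an adjoining membrane, but to change our answer it would have to kill a substantial share of the escape circuit. That is unlikely, and any free dye in the neighbour is a very poor photosensitizer.

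What does the whole larva feel? The light is bright, but water and largely transparent tissue absorb little at 656 nm. Pigment and the dish may warm somewhat, so we keep the bath temperature steady. The siblings experience the same exposure, and both groups have three days to recover. During that wait, the dead cells are cleared while their neighbours carry on working.

At six days, then, we expect the dL5 larvae to show reduced or absent prepulse inhibition, with essentially normal escape probability, latency and movement when the startling stimulus is given alone. A weak prepulse will suppress escapes in the siblings, while the ablated fish will tend to escape despite it.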